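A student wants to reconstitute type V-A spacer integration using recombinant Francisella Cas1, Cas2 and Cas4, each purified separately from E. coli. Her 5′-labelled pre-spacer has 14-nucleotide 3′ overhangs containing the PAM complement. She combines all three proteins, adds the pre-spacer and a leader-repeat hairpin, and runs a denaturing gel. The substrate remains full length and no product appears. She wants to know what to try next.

**Question 1. Does this gel show that a protein is defective?**

No. Healthy proteins are expected to give this result. The overhangs must be trimmed before integration, but this Cas1 can shut off Cas4, even when Cas4 is in excess and the PAM complement is present. Cas1 may bind and alter Cas4, or it may shield the DNA. Premixing, which suits some type I systems, therefore blocks the first step.

**Question 2. How should she rebuild the reaction?**

Above all, Cas4 must act before Cas1 arrives.

1. Make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. The reductant is essential.
2. Treat 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C. Adjust the dose and time until shortened DNA persists, since Cas4 can destroy it. Aim for 27–29 nucleotides overall with overhangs of 4–6. Full-site integration fails with overhangs below 3.
3. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and incubate for 30 minutes at 30 °C.
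4. Quench with EDTA and proteinase K, then resolve half-site and full-site products by denaturing PAGE.

Alternatively, she can co-express and co-purify all three proteins.

**Question 3. What checks does her conclusion need?**

She should run Cas4-first, simultaneous and no-Cas4 reactions together. Pre-trimmed DNA without Cas4 tests the integrase. Cleavage with and without Cas1 separates inhibition from dead Cas4, and a catalytic mutant excludes contaminating nucleases. Claims about PAM removal or orientation require junction sequencing. The evidence for the order effect is qualitative and does not cover manganese, 37 °C or plasmid targets, so she cannot assume those would rescue her original mix.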